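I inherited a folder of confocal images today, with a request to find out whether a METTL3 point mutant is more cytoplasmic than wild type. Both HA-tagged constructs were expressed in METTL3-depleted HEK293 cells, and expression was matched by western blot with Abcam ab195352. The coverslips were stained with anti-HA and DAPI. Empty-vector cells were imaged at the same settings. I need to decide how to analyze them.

Seeing ab195352 makes me pause, because it largely misses cytoplasmic METTL3 when used to stain cells. Had it produced these images, I would restain with Proteintech 15073-1-AP and check against fractionation. But it was used only for the blot, where it detects both pools. My fluorescence comes from anti-HA, so that concern does not apply.

I will segment as usual, take backgrounds from the empty-vector cells, and divide each cell's background-subtracted nuclear mean by its background-subtracted cytoplasmic mean. Then I will compare constructs, showing both compartments alongside the ratio.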